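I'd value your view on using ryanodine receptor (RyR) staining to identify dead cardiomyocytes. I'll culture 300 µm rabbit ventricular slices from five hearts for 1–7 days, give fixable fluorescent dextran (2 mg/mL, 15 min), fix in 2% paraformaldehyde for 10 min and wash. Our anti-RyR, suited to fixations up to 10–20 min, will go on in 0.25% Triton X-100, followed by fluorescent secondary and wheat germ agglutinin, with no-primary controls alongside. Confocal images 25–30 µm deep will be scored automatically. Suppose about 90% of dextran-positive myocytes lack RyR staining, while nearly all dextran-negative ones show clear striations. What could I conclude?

Let's work out what each label tells us. Dextran enters cells whose membranes were already leaky before fixation, giving us an independent marker of lethal injury. Those cells also flood with calcium, which activates proteases that can degrade RyR. We therefore have a good biological reason for the two readouts to agree.

Could fixative instead enter leaky cells faster and mask the epitope? Formaldehyde is tiny and crosses intact membranes readily, so at 25–30 µm deep, neighbouring live and dead cells should receive similar exposure. Any head start would have to erase staining in one cell while leaving crisp striations next door. With only ten minutes in 2% paraformaldehyde, within the antibody's working range, that is unlikely to explain the result.

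Could the antibody simply fail to reach some cells? Triton permeabilises both populations, and clear striations in nearly all dextran-negative myocytes show that it reaches our imaging depth. Poor access would not selectively spare the intact cells. Wheat germ agglutinin also outlines cells independently, so we can distinguish an unstained myocyte from a gap.

We can conclude that loss of RyR staining is a good marker of dead, membrane-compromised myocytes in these cultured rabbit slices, with about 90% sensitivity and high specificity against dextran. The remaining tenth may be recently injured cells that have not yet lost RyR, so we would slightly undercount death. That conclusion applies to this staining protocol and imaging depth, and it does not by itself establish the mechanism of RyR loss or show that every RyR-positive cell functions normally.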